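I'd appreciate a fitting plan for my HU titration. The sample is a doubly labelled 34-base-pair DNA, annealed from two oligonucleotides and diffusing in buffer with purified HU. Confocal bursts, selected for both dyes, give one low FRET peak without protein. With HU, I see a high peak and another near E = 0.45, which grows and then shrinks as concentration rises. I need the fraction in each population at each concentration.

Your DNA is just two annealed strands in solution, so the middle peak belongs in the analysis. Such density is treated as fixed background when it appears with protein on an origami carrier, persists across conditions and disappears on the free duplex. You have no carrier to produce that effect, and an ordinary fit is appropriate.

Fit the protein-free histogram with one Gaussian to locate unbound DNA. Then fit the titration with three Gaussians, sharing centres and widths across concentrations where the residuals allow it. Let all three areas vary. Calculate each fraction as A_i/(A_low + A_middle + A_high), estimate uncertainty from independent repeats, and plot the fractions against HU concentration. Holding the middle area constant would erase the rise and fall you want to measure.

Use the usual care when giving that population a structural name. Lifetimes and anisotropies help reveal whether bound HU alters the dyes. Averaging between two states is possible if their dwell times are comparable to or shorter than a burst. You can go ahead with the population fractions now.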